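A microbiologist who sees an iron-scavenging gene switch on naturally assumes that the bacteria lack iron. Yet in mutants missing certain export pumps, one such gene rises in rich medium because a response to cell envelope stress also controls it.

Yeast biologists track the recycling of internal membranes by the clipping of a fluorescent tag. The chemical DTT triggers recycling but probably hinders clipping, so it can look a weaker trigger than it is. In both fields, the intervention has a second route to the readout.

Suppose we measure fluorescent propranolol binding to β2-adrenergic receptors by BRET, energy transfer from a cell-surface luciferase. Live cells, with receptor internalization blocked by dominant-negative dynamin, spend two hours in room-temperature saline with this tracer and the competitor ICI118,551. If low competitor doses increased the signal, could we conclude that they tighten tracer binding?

This readout also has two inputs, and a drug that moves one can appear to move the other. BRET reflects the number of surface receptors as well as the fraction holding tracer. Extra arrivals would pass for tighter binding, much as stress passes for hunger, so the conclusion doesn't follow.

Low ICI118,551 doses do consistently raise this signal at room temperature, even with dynamin blocked, although receptor delivery remains an untested explanation. Running the two-hour incubation on ice restores a normal competition curve. Do that, read promptly to limit warming, and fit the cold data without trimming any low-dose points.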